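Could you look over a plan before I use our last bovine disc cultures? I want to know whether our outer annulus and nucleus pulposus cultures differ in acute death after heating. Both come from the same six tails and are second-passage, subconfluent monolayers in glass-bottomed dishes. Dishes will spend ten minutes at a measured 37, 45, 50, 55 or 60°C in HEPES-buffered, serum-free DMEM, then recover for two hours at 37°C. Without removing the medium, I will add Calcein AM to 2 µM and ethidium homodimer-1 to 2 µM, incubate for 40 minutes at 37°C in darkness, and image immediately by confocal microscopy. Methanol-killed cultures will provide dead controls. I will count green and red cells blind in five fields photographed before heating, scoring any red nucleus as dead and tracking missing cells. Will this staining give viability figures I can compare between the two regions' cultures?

Your comparison would suffer most if the dyes treated the two cultures differently for reasons unrelated to death. In intact disc, the different matrices could affect dye penetration and background, but subconfluent monolayers leave both cell types directly exposed. Your medium has no serum esterases to cleave Calcein AM outside the cells, and your concentrations and incubation time are conventional. The cultures might still differ in esterase activity or dye export, making one a dimmer green, but since you are counting cells, a moderate difference in brightness should matter little.

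Could heating itself confuse the colors? A damaged cell can retain some calcein while admitting ethidium, and your rule that any red nucleus is dead settles that case. The higher temperatures may also inactivate esterases, but ethidium needs only a leaky membrane and nucleic acid to bind, and cells heated that severely are very likely to be leaky after two hours and forty minutes. Your methanol and 37°C dishes will show whether each dye works in each culture. Some green cells may die the next day, but you are asking about acute death, and both regions get the same interval.

Detachment could do more harm. If dying cells from one region let go of the glass more readily, counting only those left would make that region look resistant. With 50 dead cells out of 100, losing 40 of the dead would raise apparent viability from 50 to 83 percent. However, you never wash the dishes, and although loose cells can still drift out of focus, your earlier photographs and tally of missing cells will reveal that loss and how far it could shift the result. Those preselected fields and blind counts also limit observer bias, and the shared tails give you six paired comparisons.

So yes, I am fairly confident that this staining will give you comparable figures for acute viability, though six tails may not resolve a small difference. I would use the cultures on the plan as it stands.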